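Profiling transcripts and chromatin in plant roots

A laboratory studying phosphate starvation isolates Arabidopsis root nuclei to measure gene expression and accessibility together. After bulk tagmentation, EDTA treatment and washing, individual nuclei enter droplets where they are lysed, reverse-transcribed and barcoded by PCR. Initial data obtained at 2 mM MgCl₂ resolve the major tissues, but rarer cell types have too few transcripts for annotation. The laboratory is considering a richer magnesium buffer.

Raising MgCl₂ to 4 mM favors RNA recovery, but on its own it shifts ATAC reads away from peaks. Chelation halts Tn5 without necessarily removing it. Enzyme carried into a droplet is thought to resume cutting once the nucleus lyses, while surplus adapters seed unwanted amplification.

The higher magnesium should therefore be accompanied by two suppressors, mixed in before droplets form. A decoy duplex, unamplifiable by the assay primers, absorbs Tn5 at a final concentration of 1 µM. An oligonucleotide complementary to the adapter, with its 3′ end blocked, is supplied at 0.5 µM. Reverse transcription starts at 42°C for 90 minutes, and gap filling precedes denaturation.

Experience with this chemistry comes from animal material, so roots require their own test. One preparation is run at 2 mM and at 4 mM with neither, each and both additives. At equal depth, success means a fraction of reads in peaks near the low-magnesium value together with high-magnesium UMI counts. Other Tn5 loads or primers call for retitration, including a check that barcoding remains efficient.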